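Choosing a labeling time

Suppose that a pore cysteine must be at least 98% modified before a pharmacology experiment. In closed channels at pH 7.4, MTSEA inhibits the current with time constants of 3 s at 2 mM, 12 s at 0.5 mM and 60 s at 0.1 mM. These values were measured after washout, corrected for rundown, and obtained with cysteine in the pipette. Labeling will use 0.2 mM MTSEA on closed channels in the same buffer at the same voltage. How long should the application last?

The usual calculation treats modification as a bimolecular reaction, with τ = 1/(kC). It can fail when the reagent nearly saturates the process, for example if it binds and then waits for a slow movement that exposes the cysteine. The time constant then approaches a floor, and dilution slows modification much less than expected.

Here, a twentyfold dilution lengthens the time constant twentyfold. There is no appreciable floor over this range, so the usual calculation applies.

1. Confirm the proportionality by multiplying each concentration by its time constant. All three products equal 6 mM·s. Equivalently, a plot of τ against 1/C passes through the origin.

2. Calculate the apparent rate constant. Since 6 mM·s is 0.006 M·s, k = 1/0.006, or about 170 M⁻¹ s⁻¹. Total MTSEA concentration is adequate for this purpose because the pH, and hence the charged fraction, stays the same.

3. Find the time constant at the working concentration. Dividing 6 mM·s by 0.2 mM gives 30 s. This concentration lies within the measured range, so no extrapolation is needed.

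4. Convert the desired completion into a time. The modified fraction is f = 1 − exp(−t/τ), so t = −τ ln(1 − f). For f = 0.98, this gives about 117 s. Choose 150 s, or five time constants, to exceed 99% and leave a margin.

5. Prepare the solution immediately before use, because MTSEA hydrolyzes in buffer. Keep cysteine in the pipette to scavenge reagent that crosses the membrane. If the application is divided among sweeps, count only the time spent in reagent.

6. Wash out the reagent and measure the remaining current, correcting for rundown as before. A brief second application should cause almost no further lasting inhibition.

An application of 150 s at 0.2 mM therefore meets the requirement.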